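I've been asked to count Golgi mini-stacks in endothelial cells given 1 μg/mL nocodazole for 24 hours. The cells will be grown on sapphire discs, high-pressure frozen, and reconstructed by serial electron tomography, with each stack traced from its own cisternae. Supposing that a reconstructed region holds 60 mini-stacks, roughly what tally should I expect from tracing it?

Counting things that may adjoin makes me pause. Yeast that stay attached after division give one colony per cluster, so the plate undercounts cells. For that error to arise, though, the method has to be blind to the members of a group.

Fluorescence images of dispersed Golgi can be blind in just that way. About half the spots in endothelial cells may be dimers, lowering the count by a third and raising content per spot 1.5-fold. Findings differ between labs, so with spots I'd check for pairs and estimate stacks from length, at about 0.6 μm each.

But I'll be tracing cisternae. Two neighbouring stacks will appear as two piles of membranes and get two entries, however common pairing is. I expect about 60, and I'll report the direct tally without any correction.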